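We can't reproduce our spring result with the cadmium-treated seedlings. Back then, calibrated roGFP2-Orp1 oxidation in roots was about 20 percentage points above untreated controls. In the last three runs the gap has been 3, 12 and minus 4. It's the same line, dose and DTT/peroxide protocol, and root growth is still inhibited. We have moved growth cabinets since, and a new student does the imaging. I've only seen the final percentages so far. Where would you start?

I'd start with the raw ratios and calibration values from spring and the three recent runs. A gap that swings from 12 to minus 4 makes me suspect the measurement, especially as cadmium still inhibits growth. Plot the resting, DTT and peroxide ratios for each root, then check these in order:

1. If the endpoints vary or their range has shrunk, suspect incomplete calibration or changed settings. Use fresh reagents, wait for true plateaus, and keep laser power and gain identical for samples and standards. Confirm that DTT lowers the ratio in both groups, since a falsely high minimum understates oxidation.
2. If the endpoints hold but resting ratios scatter, watch the student do a run. Squashing, drying or waiting on the slide can oxidize controls, while cadmium-free mounting buffer may let treated roots recover. Use spacers, fix the timing and alternate groups.
3. Have the student reanalyze the spring images blind. If the gap disappears, compare background subtraction, root zone, saturated pixels and the formula's intensity correction.
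4. If controls are consistently more oxidized than in spring, suspect the cabinet. Match temperature and light at plate level, including light reaching the roots.

If the files don't settle it, split one sowing between two cabinets, one matching spring conditions, and have the student and an experienced imager each measure about eight roots per treatment from both. Should the gap stay missing throughout, try fresh cadmium stock and the spring seed batch.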